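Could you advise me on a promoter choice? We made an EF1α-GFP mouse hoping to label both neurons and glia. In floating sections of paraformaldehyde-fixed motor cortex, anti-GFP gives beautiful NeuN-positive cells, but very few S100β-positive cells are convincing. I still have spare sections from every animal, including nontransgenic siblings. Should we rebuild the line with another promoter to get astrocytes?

The usual approach treats bright neurons as proof that staining worked, but fixed astrocytes can stain faintly despite expressing GFP. Before rebuilding, heat some spare sections in 0.1 M Tris (pH 8.0) with 50 mM glycine for 15 minutes at 80°C, then cool, rinse and block. Stain and image them exactly like their unheated neighbors, with nontransgenic tissue in both groups. Support for this remedy is thin, so judge by your counts. If a larger share of S100β cells becomes GFP-positive and controls remain blank, adopt heating and reassess the line.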